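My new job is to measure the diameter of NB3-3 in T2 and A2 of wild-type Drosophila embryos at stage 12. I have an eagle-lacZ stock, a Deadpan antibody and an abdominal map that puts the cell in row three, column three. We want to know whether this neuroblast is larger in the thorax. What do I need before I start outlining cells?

I need Msh in the stain. T2 has five Eagle-positive neuroblasts per hemisegment against four in A2, and the extra, Msh-positive one sits in NB3-3's abdominal position. Following my map would give me the diameters of two different stem cells, and Eagle would not warn me because it labels both. After setting aside the rear pair, NB6-4 and NB7-3, I can recognise NB3-3 as the remaining Eagle-positive neuroblast that lacks Msh. In T2, I will outline that cell, immediately lateral to the extra one.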